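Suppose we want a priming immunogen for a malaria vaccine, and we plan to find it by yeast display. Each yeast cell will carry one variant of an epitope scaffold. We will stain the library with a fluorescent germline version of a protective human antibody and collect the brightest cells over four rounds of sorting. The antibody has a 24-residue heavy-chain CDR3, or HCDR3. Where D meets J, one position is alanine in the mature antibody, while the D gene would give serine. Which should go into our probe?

Before you vote, notice that I have offered you only two of twenty amino acids. Your vaccine has to prime B cells in people who each make their own junctions, and their commonest residue may be a third one, even by a wide margin. This is known for 30-residue human HCDR3s resembling that of the HIV antibody PG9, where tyrosine beats both obvious choices at position 100p. For our malaria antibody, that is a reason to look before we spend four rounds selecting on an unrepresentative probe.

So get deep heavy-chain repertoires from several unexposed donors. I do mean deep, since precursors with long loops can be rarer than one in a million sequences. Revert the residues that clearly come from D and J. Then write an amino acid pattern running from the D motif to the end of the loop, keeping the spacing and anchoring the end. Wherever D has mutated, accept the germline or the mature residue.

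Now comes the essential move. Put a wildcard at our disputed position, so that the data can return an answer none of us proposed.

Search the 24-residue loops, leaving the V-D junction free. If you find few matches, see whether neighboring lengths favor similar residues, and then try adding them. Count each clonotype once per donor and divide each residue's count by the total. The leader should recur across clonotypes and donors, and stay ahead when you drop any one donor. Report a near-tie or a thin count as uncertain.

That gives you a workable probe, although it has not been shown to select better immunogens. It is also just one junction, and a scaffold that binds it tightly may miss others. We will therefore sort with the commonest residue, and keep the scaffolds that also bind a varied panel of natural precursors.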